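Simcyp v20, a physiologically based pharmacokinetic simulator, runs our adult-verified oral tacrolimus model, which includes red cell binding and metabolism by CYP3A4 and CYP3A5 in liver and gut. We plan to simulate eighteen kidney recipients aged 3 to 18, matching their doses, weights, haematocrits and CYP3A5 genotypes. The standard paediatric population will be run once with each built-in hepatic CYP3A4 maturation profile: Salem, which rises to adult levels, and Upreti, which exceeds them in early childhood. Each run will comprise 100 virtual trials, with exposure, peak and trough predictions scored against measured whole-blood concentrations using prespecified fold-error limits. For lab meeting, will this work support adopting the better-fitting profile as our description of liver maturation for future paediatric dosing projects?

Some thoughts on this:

Your comparison will show which complete model better predicts oral tacrolimus, so the question is whether a better fit must come from a better description of the liver. Red cell binding strongly affects whole-blood concentrations, but you model it and match haematocrits, which removes much of that concern. Matching CYP3A5 genotype similarly accounts for a major source of variation. Simulation noise should be negligible with 100 trials, although those trials add nothing to the evidence from your eighteen patients.

The oral route is more troublesome. In a well-stirred liver model, oral exposure is proportional to the fraction absorbed times the fraction escaping gut metabolism, divided by the product of the unbound fraction and hepatic intrinsic clearance. Raising hepatic activity by half therefore gives the same exposure as cutting gut availability by a third. If your paediatric model underestimates intestinal metabolism or overestimates absorption, Upreti could win by compensating for that error, and the opposite error could favour Salem. Adult verification does not establish those inputs in children. Peaks and troughs add some information about curve shape, but they also depend on absorption rate and distribution, so they are unlikely to separate the explanations cleanly.

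Age coverage could also conceal a true difference. The profiles diverge most in early childhood and converge towards adulthood, so only your youngest patients will discriminate strongly between them. There may be few of those, and both profiles could pass your fold-error limits. You would also have no observations below age three, where maturation matters most for dosing.

At lab meeting, I would present this as selecting a working model for oral tacrolimus in similar kidney recipients. I am fairly confident that it cannot justify a general liver maturation profile, because you risk carrying a compensating gut error into other drugs. Before adopting either more widely, test it against paediatric intravenous data for another CYP3A substrate, such as midazolam. Until then, run both profiles in future dosing projects.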